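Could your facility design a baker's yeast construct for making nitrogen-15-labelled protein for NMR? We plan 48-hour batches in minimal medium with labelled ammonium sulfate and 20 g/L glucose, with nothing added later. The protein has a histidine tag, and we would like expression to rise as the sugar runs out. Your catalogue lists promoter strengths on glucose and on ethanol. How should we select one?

We can, but our catalogue describes cultures kept on one food, whereas yours will pass from one to another. Cells carry their earlier metabolism with them. Human cells raised in high glucose, for example, show little peroxide-induced linking of the protein p53 even when treated in plain buffer, probably because they remain equipped to reverse it.

Your yeast will likewise bring its glucose history into the ethanol phase. Reading across our two columns would suggest ADH2, overestimate your yield and waste expensive label.

Strength on ethanol does not predict strength after that shift. In batches like yours, expect about thirtyfold less from ADH2, perhaps because protein synthesis is restricted by the time it starts. We recommend SSA1, which rises across the shift and peaks near 48 hours. HXT7 peaks near 24 hours and would suit a one-day run.

Because this rests on limited reporter evidence, we would first follow both with GFP in an unlabelled, buffered version of your medium, sampling every four hours around glucose exhaustion and on to harvest. We would then compare yields of your protein from both before you commit any isotope.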